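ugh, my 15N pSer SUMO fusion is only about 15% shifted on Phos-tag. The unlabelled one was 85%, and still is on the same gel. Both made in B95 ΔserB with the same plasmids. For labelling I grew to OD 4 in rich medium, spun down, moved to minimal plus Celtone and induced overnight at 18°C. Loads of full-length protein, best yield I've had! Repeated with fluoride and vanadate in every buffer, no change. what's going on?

Most likely your dense, cold labelling protocol is letting natural amino acids in at the amber codon. B95 lacks RF1, so failed pSer incorporation gives plenty of full-length, unphosphorylated protein. Dephosphorylation inside the cells is the runner-up, and buffer inhibitors wouldn't stop either.

1. Get an intact mass. Relative to the pSer protein, 39 Da lighter suggests glutamine (or lysine), and 80 Da lighter means serine. Allow for 15N, ideally cleaving SUMO first.
2. For misincorporation, dilute a non-inducing starter 1:100 directly into complete labelled medium, such as Celtone complete. Induce at OD 0.6 to 0.8 and express at 37°C. Sites may differ, so pilot 25, 30 and 37°C unlabelled, choosing by Phos-tag before yield.
3. If you need cold expression, keep your protocol but switch to BL21(DE3) ΔserB, where RF1 competes with readthrough. A C-terminal tag removes truncated products. Avoid serine beyond what Celtone supplies, as it inhibits pSer synthesis.
4. For dephosphorylation, compare 4 hour, 8 hour and overnight harvests on Phos-tag.

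Keep this batch, since anion exchange may recover enough of the 15% for an HSQC.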